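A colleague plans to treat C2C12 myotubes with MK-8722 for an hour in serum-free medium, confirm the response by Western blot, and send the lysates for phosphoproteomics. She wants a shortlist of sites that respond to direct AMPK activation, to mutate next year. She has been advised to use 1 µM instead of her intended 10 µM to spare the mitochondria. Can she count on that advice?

Yes, for sparing respiration. Under her conditions, 10 µM lowers respiration and mitochondrial ATP production, and 1 µM does not. Her original dose could have put sites that respond to mitochondrial impairment on the shortlist, with no obvious cell loss to alert her.

She still has to show that 1 µM signals strongly in her cultures. Before booking the mass spectrometer, she should blot phospho-ACC and AMPK phospho-Thr172 after vehicle and 0.1, 0.3, 1, 2.5 and 10 µM, with DMSO matched and phenformin as an energy-stress control. The top dose is there only for comparison.

If phospho-ACC levels off before phospho-Thr172 climbs, she should prepare her samples at the first dose on that plateau. If they climb together, she should measure oxygen consumption or AMP/ATP at the lowest dose with a strong ACC signal. Stress would mean going lower or changing activator. A normal reading supports the dose provisionally, since active AMPK may mask mild ATP loss, and she should then use that dose for the proteomics.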